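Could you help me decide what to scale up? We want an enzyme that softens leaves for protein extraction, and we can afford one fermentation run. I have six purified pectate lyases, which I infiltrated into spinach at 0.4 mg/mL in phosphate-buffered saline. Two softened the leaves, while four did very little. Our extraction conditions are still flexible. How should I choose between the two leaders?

Keep all six in contention. Your screen favored enzymes suited to neutral pH, and phosphate precipitates the calcium they require. Your best candidate could be among the other four.

First, measure activity from pH 3.8 to 10 in overlapping 50 mM acetate, MES, Tris and glycine buffers. Combine 10 µL of desalted enzyme with 190 µL of buffer containing 0.2% polygalacturonate and 0.1 mM calcium chloride. The steepest blank-corrected rise at 235 nm marks the optimum.

Dialyze each protein at its best tolerated pH, spin it, and confirm concentration and activity. Repeat your infiltrations at 0.4 mg/mL with equal calcium, placing each beside its own final dialysate and inactivated enzyme. Those controls keep you from crediting buffer injury to catalysis. Score softening apart from dry necrosis at five hours and daily for up to a week.

Evidence on the size of this effect is thin, so run a shared buffer alongside. Commit the fermenter only after trying the new leaders in real extractions at a pH your process can use.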